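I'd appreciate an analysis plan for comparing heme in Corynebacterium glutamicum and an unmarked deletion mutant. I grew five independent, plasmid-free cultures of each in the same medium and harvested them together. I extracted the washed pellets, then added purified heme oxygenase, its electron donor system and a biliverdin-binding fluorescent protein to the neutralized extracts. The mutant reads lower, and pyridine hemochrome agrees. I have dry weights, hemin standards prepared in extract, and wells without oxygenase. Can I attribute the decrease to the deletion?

Convert each culture's signal to heme per dry weight, since that is the comparison your claim rests on. Subtract the matching well without oxygenase, read the amount from your standards within their linear range, and account for dilution. Average any technical wells so that each culture contributes one value.

Then take natural logarithms and calculate the mutant mean minus the wild-type mean, with a Welch 95% confidence interval. Exponentiate the difference and its limits to obtain the mutant/wild-type ratio. Treat the hemochrome values likewise.

Oxygenase sensors can mislead when living cells carry them. Even without inducer, leaked enzyme may disturb heme differently between genotypes, so a chemically confirmed deficit can become an increase once the construct is absent. Your enzyme first met the heme after extraction. It had no opportunity to alter the growing cells, and your cultures already provide the sensor-free comparison.

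You therefore need no empty-vector strains or leakage blot. If the intervals lie below one, report that the deletion mutant has less heme under these growth conditions, with routine complementation to tie the phenotype to the gene.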